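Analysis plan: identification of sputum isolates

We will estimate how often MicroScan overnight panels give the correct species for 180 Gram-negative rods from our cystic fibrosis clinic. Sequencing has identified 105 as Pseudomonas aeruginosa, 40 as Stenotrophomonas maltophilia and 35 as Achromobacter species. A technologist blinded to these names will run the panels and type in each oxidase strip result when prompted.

Some oxidase products read S. maltophilia as positive, and that entry alone can make MicroScan name another non-fermenter. Standard controls cannot reveal this. We will therefore first test two manufacturers' products on P. aeruginosa, Escherichia coli and at least ten confirmed S. maltophilia from outside the collection. The product that best reads S. maltophilia as negative while detecting positive controls will settle disagreements. If our strips give unexpected positives, we will confirm all their positives with the other product, retain those confirmed, and recalculate changed entries using the original wells. We will report accuracy before and after.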